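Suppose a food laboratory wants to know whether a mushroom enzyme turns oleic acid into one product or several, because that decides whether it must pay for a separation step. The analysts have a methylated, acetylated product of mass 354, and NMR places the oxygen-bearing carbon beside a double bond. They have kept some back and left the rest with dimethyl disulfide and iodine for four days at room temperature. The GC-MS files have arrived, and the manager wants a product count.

The peaks in these files arise mostly by substitution. An allylic acetate barely reacts in a day, but over four days it exchanges acetate for methylthio, probably through an allylic cation. Sulfur can attach at either end, and a double bond remains. One compound therefore becomes two thioethers, and counting peaks could buy you a separation you never needed.

Expect these thioethers to make up somewhat more than half of the mixture, and tris(methylthio) products only about a quarter. Few compounds underpin those proportions, so run a known standard under your conditions.

First, subtract 12 from the ester mass and find the thioethers at 342. Second, find their cleavage ions, at 86 plus the mass of each chain flanking the allylic unit. If the unit spans carbons 9 to 11, those chains weigh 157 and 99, giving 243 and 185.

Third, inspect spectra across each peak and label unresolved ones as mixtures. A small, earlier peak with a matching spectrum probably holds cis isomers. Fourth, find the tris compounds at 436. Their fragments are 60 plus each chain, here 217 and 159, and stereoisomers may give several peaks.

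Fifth, check the thioethers by proton NMR in CDCl3. Look for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, the hydrogen on the sulfur-bearing carbon near 2.99, and methylthio near 1.97.

Finally, make the count. Hydrogenate reserved material over Adams' catalyst before any hydrolysis, acetylate and methylate as needed, and locate oxygen by alpha cleavage. Oxygen marks one end of the unit, and the original double bond joins the other two carbons. One unit with one oxygen position supports a single positional isomer.

Could you skip acetylation? The free alcohol gives mainly the normal bis(methylthio) adduct within a day. Hydrolyze that in acetonitrile/HCl, however, and you lose it, leaving mostly the same thioethers.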